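Seeing yeast fail to grow on guanidine at room temperature, a hurried reader might conclude that they need Hsp104, the chaperone that guanidine inhibits. In fact, Hsp104 is dispensable for growth. A dose tolerated at 30°C has a separate toxicity in cooler conditions, possibly involving sterol synthesis.

Mirin invites a similar mistake. This nuclease inhibitor restores reversed DNA replication forks in BRCA-deficient cells, apparently by preventing their destruction. However, it also affects a competing restart pathway, and may cause more reversed forks to form. In both cases, a drug has two ways to change the result, and the interpretation allows for one.

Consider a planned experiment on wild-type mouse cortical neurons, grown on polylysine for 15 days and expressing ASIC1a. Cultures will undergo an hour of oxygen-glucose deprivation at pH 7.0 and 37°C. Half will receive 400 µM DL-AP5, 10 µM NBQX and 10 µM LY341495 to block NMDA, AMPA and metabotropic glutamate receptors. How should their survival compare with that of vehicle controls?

Predicting rescue assumes that the drugs influence survival only through their named targets. Any other lethal process that they stimulate will be deducted from the benefit. Here that process is opening of the acid-sensing channel ASIC1a, and mild acidity exposes it much as cool incubation exposes guanidine's toxicity. Whereas mirin may exaggerate rescue, this cocktail may protect poorly or even increase death, wrongly suggesting that glutamate receptors are harmless.

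Two particular facts determine the remedy. First, L-AP5 directly potentiates ASIC1a near pH 7.0, as do glutamate, aspartate, NMDA and AMPA. Its effect on survival is unproven, but replace the racemate with 50 µM D-AP5. Second, even that corrected cocktail can raise extracellular glutamate severalfold and worsen ASIC-dependent death. Measure glutamate in the medium, and before interpreting failed protection, compare vehicle and blockers with ASIC1a disabled by knockout or 100 ng/mL psalmotoxin-1.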